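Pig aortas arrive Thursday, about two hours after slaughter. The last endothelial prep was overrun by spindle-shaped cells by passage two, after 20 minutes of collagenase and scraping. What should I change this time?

Drop the scraping and cut the collagenase to about 10 minutes. Your spindle cells are most likely smooth muscle released by scraping an already digested wall. The other likely source is adventitial fibroblasts, so keep the enzyme away from the outer surface and cut edges. The two-hour delay is fine if the aortas travel in cold HBSS with antibiotics.

Trim off the fat and loose adventitia, rinse well, and change to fresh instruments and a clean dish. Tie off the intercostal branches, clamp one end, fill with warm collagenase at about 1 mg/mL in HBSS with calcium, and clamp the other. After 10 minutes at 37°C, drain into medium with serum and flush gently to collect the loosened sheets. Refill for another five to ten minutes and collect that as a separate fraction. Keep each aorta separate too, so one bad digest can't spoil the rest. If the vessels arrive slit open, skip the enzyme and use one very light scraper pass, avoiding edges and branch openings.

Spin at 200 g for five minutes and plate each fraction in a gelatin-coated well or T25, since endothelium does better dense. DMEM with 10% serum works, and endothelial growth supplement with 50 to 100 µg/mL heparin helps tip the balance against smooth muscle. Change the medium once the clusters have attached, usually within two to four hours, to remove slower-attaching cells.

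Inspect daily from day two and keep the cultures with clean cobblestone islands. Mark and scrape away any spindle patches before the first split, then trypsinize briefly and take only the cells that lift first.

If contamination persists, sort at passage one for DiI-acetylated LDL uptake or CD31, using an antibody validated in pig, or pick clean islands with cloning rings. Confirm with junctional VE-cadherin and smooth muscle actin staining, and freeze early. If clean cultures turn spindly later, suspect mesenchymal transition and split no harder than 1:3.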